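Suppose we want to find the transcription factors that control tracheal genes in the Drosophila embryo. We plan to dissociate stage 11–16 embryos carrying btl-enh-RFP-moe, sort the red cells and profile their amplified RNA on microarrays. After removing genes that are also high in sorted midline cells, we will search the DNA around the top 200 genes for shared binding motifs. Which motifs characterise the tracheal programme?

The natural first move is to subtract the midline and call the remainder tracheal. To see what that assumes, write out how the signal arises.

For any gene, let x(t) be its abundance in the RNA of tissue t, and let p(t) be that tissue's share of the sorted RNA. Then:

Sorted signal = p(trachea)x(trachea) + p(midline)x(midline) + the sum of p(t)x(t) over all other tissues.

A midline control addresses only the second term. With this reporter, the last term is substantial: transcripts from other tissues stay common, and trachealess is enriched only about twofold over whole embryos. Your motif search could therefore recover another tissue's regulators. The extra RNA may come from amnioserosa, lateral ectoderm and endoderm, where the reporter is also detectable, or from cells carried through the sorter.

Now take a marker confined to one tissue. Only one term survives, so if u(t) is that tissue's share before sorting:

Sorted signal / unsorted signal = p(t) / u(t).

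This ratio approaches zero when a tissue is removed, which gives us a procedure.

1. Run a small sort in replicate, setting the gate with reporter-free cells and saving some unsorted suspension.
2. Measure specific markers of trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm by qPCR. Each must be easy to detect before sorting, or its ratio is meaningless.
3. Normalise to a stable reference transcript and calculate the ratios. These reveal which tissues remain, but not how they got there.
4. Accept the sort if tracheal ratios are high and all others except midline approach zero.
5. Otherwise, try a more tracheal-specific label, tighten the gate and exclude clumps. The gain is unknown, so measure the ratios again.

Build the motif search on a sort that passes, and apply the midline control to that profile.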